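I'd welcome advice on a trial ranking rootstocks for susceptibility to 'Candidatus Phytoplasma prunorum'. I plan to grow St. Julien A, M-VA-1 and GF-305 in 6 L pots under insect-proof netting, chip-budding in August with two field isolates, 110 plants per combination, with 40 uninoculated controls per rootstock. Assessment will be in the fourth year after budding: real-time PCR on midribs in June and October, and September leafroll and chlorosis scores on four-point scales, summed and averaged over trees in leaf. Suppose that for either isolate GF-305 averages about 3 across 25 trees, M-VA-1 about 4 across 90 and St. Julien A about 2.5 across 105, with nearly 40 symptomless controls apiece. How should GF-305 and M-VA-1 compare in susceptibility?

Leafroll and chlorosis can be scored only on a tree that still carries leaves. A tree killed by the phytoplasma drops out of the average, and out of midrib PCR too. Of 110 plants per combination, 85 GF-305 are missing (77%), against 20 M-VA-1 (18%) and five St. Julien A (5%). The remaining GF-305 are probably the mildest cases or escapes from infection.

If GF-305 were really less susceptible, most of its trees should be in leaf with mild symptoms. Poor survival in pots could also remove trees, but nearly all its controls remain healthy, and budding wounds alone are unlikely to kill three quarters of a group. Lethal infection is much the likeliest explanation, particularly in a peach seedling.

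The omission is large enough to reverse the ranking. Assuming each scale runs from 0 to 3, assigning missing trees the maximum of 6 gives about 5.3 for GF-305 and 4.4 for M-VA-1.

GF-305 should therefore rank as more susceptible than M-VA-1, despite its lower leaf score. The primary outcome should be death or failure to leaf out among all inoculated trees, with symptoms and PCR recorded from the first season so that infection is confirmed before trees are lost.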